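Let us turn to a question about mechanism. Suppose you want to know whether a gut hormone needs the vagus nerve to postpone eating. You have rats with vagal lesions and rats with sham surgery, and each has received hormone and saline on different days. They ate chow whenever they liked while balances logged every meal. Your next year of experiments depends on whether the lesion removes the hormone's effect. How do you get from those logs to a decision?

You first need a trustworthy measure of that effect. It is tempting to divide each interval by the preceding meal. But a rat that eats 1 g on top of 2 g is as full as one that eats 3 g from empty, and the same wait earns it triple the score. Division also credits baseline waiting to food. If surgery changes meal size, you could invent a mechanism.

So reconstruct fullness, x, starting at zero after a long pause. Between meals, let it drain as dx/dt = −k√x. After a gap t, what remains is max(0, √x − kt/2)². Add the next meal and repeat. Use one k throughout, chosen to predict held-out control intervals, and rerun at half and one and a half times that value.

Now regress each interval on fullness at its start, including hormone, surgery, their interactions with fullness and each other, and a random intercept for rat. Keep day and night separate. Ask whether surgery changes the hormone's effect on the slope and on delay at matched fullness.

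Remember that this fullness is modelled. Vagal lesions can alter emptying, so measure emptying independently before claiming altered sensitivity.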